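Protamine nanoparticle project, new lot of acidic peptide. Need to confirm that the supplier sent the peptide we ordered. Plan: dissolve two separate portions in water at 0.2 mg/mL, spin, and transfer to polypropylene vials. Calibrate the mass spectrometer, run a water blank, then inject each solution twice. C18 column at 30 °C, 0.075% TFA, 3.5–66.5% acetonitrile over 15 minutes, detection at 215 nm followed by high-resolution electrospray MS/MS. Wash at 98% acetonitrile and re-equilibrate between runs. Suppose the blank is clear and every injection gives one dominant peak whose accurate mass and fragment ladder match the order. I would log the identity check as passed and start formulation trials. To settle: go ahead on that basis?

An acidic peptide can dissolve poorly in plain water, particularly if residual acid from purification brings the pH near its isoelectric point. The spin could then remove some of it. That would matter for a concentration measurement, but you are asking about identity, and a dominant matching peak from two separate portions shows that enough dissolved. The same reasoning covers losses to polypropylene or to metal surfaces in the instrument.

TFA suppresses electrospray signal, and acidic sequences may already ionize weakly in positive mode. Here it also protonates the carboxylates, which helps retention on C18. Serious suppression would leave you with an inadequate spectrum, and could not create the correct mass and fragment ladder. Acid can cleave susceptible bonds next to aspartate, but minutes at 30 °C in dilute TFA are mild conditions. The clear blank and the washes make background or carryover an implausible source of the match.

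Some errors would change the charge that drives binding to protamine, such as an amide in place of an acid, a missing residue or a retained protecting group. All of these shift the mass by roughly one dalton or more, which your instrument will readily see. Routine fragmentation won't distinguish leucine from isoleucine or D from L residues, and can miss isoaspartate. Those are ordinary limits of an incoming identity check, and nothing you describe suggests such an error.

Counterions and water affect how much peptide a weighed portion contains, and hence the eventual mixing ratio with protamine. However, you aren't logging a content or purity result, and the TFA in your mobile phase never touches the material you will formulate.

Go ahead as planned. Given the results you describe, I'm confident that the risk of having the wrong peptide is low, so you can log the identity check as passed and start formulation trials.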